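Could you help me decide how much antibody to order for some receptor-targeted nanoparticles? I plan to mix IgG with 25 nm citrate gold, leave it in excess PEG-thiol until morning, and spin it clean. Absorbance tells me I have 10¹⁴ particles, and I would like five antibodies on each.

Budget about 250 µg, or ten per particle, and give it a sulfur-terminated linker first. Expect around half to stay. Simply adsorbed IgG may drop below detection during your PEG treatment and washes, despite its head start on uncrowded gold.

Use a 2.5:1 ratio of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate to IgG, overnight at pH 8.6 and 4 °C. Allow the product two hours on gold before adding PEG-thiol.

Reports on adsorption conflict, so order extra for a linker-free control, and measure the protein stripped from both washed batches by SDS-PAGE.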